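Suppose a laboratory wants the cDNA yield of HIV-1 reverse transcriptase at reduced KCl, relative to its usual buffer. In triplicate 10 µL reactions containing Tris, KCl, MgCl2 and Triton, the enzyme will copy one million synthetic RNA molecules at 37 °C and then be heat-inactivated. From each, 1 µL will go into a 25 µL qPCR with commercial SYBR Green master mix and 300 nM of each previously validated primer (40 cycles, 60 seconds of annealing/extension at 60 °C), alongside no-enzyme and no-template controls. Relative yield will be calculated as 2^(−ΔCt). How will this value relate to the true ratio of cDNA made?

Let's follow one cDNA molecule. It is made in either usual or reduced KCl, and heating then stops the enzyme, fixing the yield. The cDNA stays stable while it waits, and the first PCR denaturation frees it from its RNA.

Does it still feel the buffer it came from? We dilute it 25-fold, so even a 50 mM difference in KCl becomes 2 mM, in a master mix with tens of millimolar salt. That is too little to change amplification appreciably, and the molecule has essentially the same experience in either arm.

Next we ask whether it really doubles each cycle. It has at most about 100,000 companions, validated primers in vast excess and a full minute to be copied. Reagents run short only after the threshold is crossed, so efficiency should not depend on input. At 95% efficiency, a true twofold difference would read as about 2.05-fold, and a tenfold difference as about 10.9-fold. Serious distortion would need much poorer amplification than we expect from these primers.

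So 2^(−ΔCt), taking ΔCt as reduced KCl minus usual buffer, should closely track the true ratio of cDNA spanning the amplicon, provided both samples come up well ahead of the controls. Any slight shortfall in efficiency will only mildly exaggerate the difference.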